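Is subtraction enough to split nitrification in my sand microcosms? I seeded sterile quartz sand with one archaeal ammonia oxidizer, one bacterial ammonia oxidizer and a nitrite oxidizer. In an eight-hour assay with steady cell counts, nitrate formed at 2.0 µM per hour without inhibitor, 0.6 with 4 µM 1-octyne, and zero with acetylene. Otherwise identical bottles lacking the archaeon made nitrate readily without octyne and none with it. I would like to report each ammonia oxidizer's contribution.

Yes, go ahead and subtract. The calculation misleads when bacteria continue oxidizing ammonia under octyne, as they can in natural sediment even with repeated dosing. Their nitrate is then counted as archaeal. Your bottles without the archaeon rule that out, because the same bacterium, in the same sand and at the same dose, went from active to producing nothing.

With steady populations, the octyne-to-control ratio is R = a + f(1 − a), where a is the archaeal share and f is the proportion of bacterial activity that persists. Your f is zero within detection, so a equals R.

The archaeal rate is therefore 0.6 µM per hour, and the bacterial rate is 2.0 − 0.6 = 1.4 µM per hour. Those are shares of 30% and 70%. The acetylene bottles leave no background to remove, and you have no need for a growth model.

Report the rates with uncertainty from your replicates, and state the usual assumption that this dose leaves the archaeon unaffected. Mention the archaeon-free bottles in your methods as the validation of the dose.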